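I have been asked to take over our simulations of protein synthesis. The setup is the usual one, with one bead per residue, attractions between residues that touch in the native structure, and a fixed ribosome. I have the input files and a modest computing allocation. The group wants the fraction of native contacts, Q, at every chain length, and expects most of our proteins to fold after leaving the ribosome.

Most people would first shorten the wait between residues, reasoning that haste can only lower Q and is harmless if folding comes later. But each new bead needs room, which the chain makes by diffusing outward. Feeding it too quickly can raise Q, apparently because it piles up in the tunnel.

After calibrating the contact energy to the measured folding free energy, I will start from the real time per residue multiplied by the ratio of simulated to experimental refolding time. I will also time the escape of released chains and distrust any interval far below that, though this is only a rough guide.

The deciding test is a second set of runs with ten times the wait. With 30 to 50 independent trajectories per setting, I can compare mean Q and its uncertainty length by length, then keep the shortest interval that matches its slower partner. Extra contacts in the faster set mean I must slow down.

The evidence is too narrow to supply a universal threshold, so each protein and each later speedup gets its own check.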